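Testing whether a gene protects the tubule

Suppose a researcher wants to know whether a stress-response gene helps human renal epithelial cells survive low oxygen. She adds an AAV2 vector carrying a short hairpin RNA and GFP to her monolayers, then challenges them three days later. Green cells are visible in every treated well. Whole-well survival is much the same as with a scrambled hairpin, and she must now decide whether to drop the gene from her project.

The decisive step is to repeat the delivery with AAV6 alongside AAV2. A whole-well assay averages over all cells, including those that the vector missed. If a tenth are transduced, even perfect silencing removes only about a tenth of the total transcript. Coverage of that order is what one should expect from AAV2 in these cultures, despite its popularity, whereas AAV6 can reach nearly every cell.

Count a spare well and apply matched reporter vectors at 100,000 vector genomes (vg) per cell:

Volume in mL = cell number × 100,000 ÷ titre in vg/mL.

At 72 hours, determine the fluorescent fraction of live single cells by flow cytometry, using an untransduced well to set the threshold. This local confirmation is needed because the preference for AAV6 has a narrow evidence base.

Then package both hairpins in the winning capsid. Find the lowest dose that preserves coverage without lowering viability or raising injury markers, confirm knockdown, and repeat the challenge. Only then does unchanged survival say something about the gene.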